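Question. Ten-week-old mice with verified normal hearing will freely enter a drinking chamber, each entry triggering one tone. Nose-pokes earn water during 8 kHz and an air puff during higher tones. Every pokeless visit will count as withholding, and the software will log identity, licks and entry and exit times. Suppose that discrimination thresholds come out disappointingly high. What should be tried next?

Model answer. Deafness is the obvious worry, but hearing has been verified. More telling is that one score merges occasions on which the subject may be doing different things. Unresponsive components dilute responsive ones, so a sharp effect looks weak. Similarly, a visual neuron's summed response to flickering bars hides differences in shape among its inputs.

Here, very brief visits are probably not attempts to drink. Scored as withholding, they inflate false alarms on the safe tone, lower the sensitivity index d′ and raise the threshold.

Reanalyse before retraining. Plot safe-visit durations, preferably from before conditioning, and look for a sharp, nearly pokeless early peak. Choose a cutoff covering it before recalculating d′, and exclude shorter visits whatever the tone or response. Report thresholds with and without exclusion, because some quick exits are real avoidance.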